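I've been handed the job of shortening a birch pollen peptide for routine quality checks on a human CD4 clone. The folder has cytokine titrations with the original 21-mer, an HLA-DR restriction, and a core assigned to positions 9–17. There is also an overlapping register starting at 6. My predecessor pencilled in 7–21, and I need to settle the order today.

Starting at 7 would remove the rival anchor, but also native residues that might be worth severalfold in potency. That could cost me more than any competition does, and glycine padding would only partly compensate. I'll count back four from the core and make native 5–21 my default, leaving residue 6 intact. The support for this comes mainly from one mouse epitope, so I'll also titrate 6–21 and 7–21 alongside it and the parent, with matching terminal chemistry. I'll go shorter only if EC50 and maximum both hold on repetition.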